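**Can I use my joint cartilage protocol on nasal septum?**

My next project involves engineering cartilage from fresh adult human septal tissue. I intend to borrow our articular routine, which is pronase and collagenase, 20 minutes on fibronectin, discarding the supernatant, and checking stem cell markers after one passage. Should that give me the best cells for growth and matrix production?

**Best answer**

Don't count on it. Selection can improve growth or matrix production for articular and meniscal cells, but with septum you catch about half the digest. Those cells aren't detectably better than unsorted ones at early growth, or at accumulating glycosaminoglycan in alginate without chondrogenic supplements. Whether that extends to clones, prolonged expansion or added growth factors is still an open question.

Your marker check will look encouraging either way, because CD44 and CD90 come up as septal cells are cultured.

Not every lab sees the same thing, so try a direct comparison. Set aside some whole digest, select from the rest, and keep the supernatant cells as a third culture. Count attachment against a BSA well to check for general stickiness. Then compare growth, matrix, collagens I and II, and differentiation within each donor, using your intended medium. Don't assume the fractions are identical, since the evidence on collagen and on bone and fat formation points both ways.

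Build your constructs from whole digest unless selection wins on the outcome you care about.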